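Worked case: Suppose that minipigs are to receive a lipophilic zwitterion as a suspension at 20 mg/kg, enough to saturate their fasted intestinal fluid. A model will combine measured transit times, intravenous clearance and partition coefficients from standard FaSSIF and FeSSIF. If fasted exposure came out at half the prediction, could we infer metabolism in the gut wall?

Begin by asking which inputs were measured in a surrogate. When a surrogate omits part of the real environment, its error travels into the prediction, where it can be mistaken for an undiscovered process.

The surrogates here are media without fatty acids. Drug apparently destroyed in the gut wall might simply never have dissolved, so the inference is unsafe.

Adding oleic acid can leave a lipophilic zwitterion only half as soluble in fasted medium, with fed solubility rising or falling according to pH. Standard coefficients can thus overstate fasted absorption and understate the food effect. Whether this applies in minipigs needs checking. Measure both media with and without oleic acid and cholesterol, starting from the human recipes of 0.53 and 0.027 mg/mL fasted and 6.5 and 0.72 mg/mL fed. Fit the two pairs separately. If the media are responsible, the supplemented coefficients should narrow the fasted discrepancy.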